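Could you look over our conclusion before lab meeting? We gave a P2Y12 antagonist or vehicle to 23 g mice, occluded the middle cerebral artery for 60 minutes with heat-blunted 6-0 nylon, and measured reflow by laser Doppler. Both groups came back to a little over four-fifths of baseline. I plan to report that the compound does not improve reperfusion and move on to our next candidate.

Calling it inactive could discard a working drug. Uncoated nylon blocks mechanically, so your controls recover unaided and leave little to improve.

Repeat with collagen-coated filaments to encourage persistent thrombosis. Dip the blunted ends repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each. Twenty should gain about 100 µg. Control reflow may drop to roughly a third of baseline. Evidence is preliminary, so first confirm a sustained deficit against diameter-matched bare filaments in vehicle-treated mice, and then retest your antagonist.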